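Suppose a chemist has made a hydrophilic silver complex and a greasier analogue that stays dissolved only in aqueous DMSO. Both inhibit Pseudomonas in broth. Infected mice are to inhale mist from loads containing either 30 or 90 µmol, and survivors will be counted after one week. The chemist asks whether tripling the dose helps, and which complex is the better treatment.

Each survival rate combines baseline, solvent, drug and joint solvent–drug contributions. Taking high-dose minus low-dose survival cancels the first two. What remains in DMSO is the drug's dose response plus the change in the joint contribution. If that change is sufficiently negative, the response runs backwards, as tentative evidence suggests for silver.

Separating these two unknowns requires a second measurement. Therefore, test the hydrophilic complex in water, bridge it into DMSO at both doses, and give each vehicle its own sham. If sham-subtracted benefits disagree, comparisons across vehicles describe formulations only.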